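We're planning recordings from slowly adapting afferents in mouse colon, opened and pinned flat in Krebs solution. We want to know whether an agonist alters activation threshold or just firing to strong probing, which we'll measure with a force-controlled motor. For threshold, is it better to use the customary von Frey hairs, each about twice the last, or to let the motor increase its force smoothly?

Best answer: Consider what each method is able to report. A doubling series sorts a continuous quantity into broad bins, and movement within a bin leaves no trace. Pair that with a sensitive second readout, and a general effect can pass for a specific one.

The hairs would bin your thresholds while the motor resolved modest losses of spikes. Both groups could land on one median hair despite a substantial shift, so that outcome wouldn't show that the agonist leaves threshold alone. This probably happens in skin recordings, where the evidence is indirect. In colon, treat it as a suspicion to test.

I'd use the motor, ramping continuously under feedback and taking the measured force at the first evoked spike. The starting point for skin is 0 to 100 mN over 10 seconds, but pilot a range that suits your tissue, and slow down if firing begins immediately. Use one rate and tip throughout. Testing the same afferents with hairs should reveal whether they miss a shift, provided that you keep the two sets of values separate. Claim a purely suprathreshold effect only if the confidence interval on ramp thresholds excludes a change you'd care about.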